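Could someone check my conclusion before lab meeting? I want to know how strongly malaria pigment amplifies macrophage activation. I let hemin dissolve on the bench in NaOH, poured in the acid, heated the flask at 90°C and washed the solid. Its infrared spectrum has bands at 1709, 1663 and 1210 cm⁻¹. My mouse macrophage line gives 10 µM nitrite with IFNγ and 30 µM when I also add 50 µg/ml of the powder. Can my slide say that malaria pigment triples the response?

Pouring acid into an unstirred flask and annealing that hot favors aggregates of roughly 0.1 µm crystallites, whereas parasites make crystals of 0.5–1 µm. Your infrared bands appear at either size. Weight for weight, expect the tiny crystals to give about a threefold boost and parasite-sized synthetic ones about twofold, though these figures rest on one mouse line.

Start again by gently stirring 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Still stirring, drip in propionic acid over 20 minutes to about pH 4. Leave it unstirred at 70°C for 18 hours. Give it three three-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three methanol and water cycles, and vacuum-dry over phosphorus pentoxide.

Accept only batches with uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peaks about 0.3° wide at half maximum, allowing for instrument broadening.

Your slide does not necessarily exaggerate, because lipid-bearing natural pigment can be stronger than acid-precipitated material. That evidence is thin and lacks size measurements, so test both batches against natural pigment at equal heme doses first.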